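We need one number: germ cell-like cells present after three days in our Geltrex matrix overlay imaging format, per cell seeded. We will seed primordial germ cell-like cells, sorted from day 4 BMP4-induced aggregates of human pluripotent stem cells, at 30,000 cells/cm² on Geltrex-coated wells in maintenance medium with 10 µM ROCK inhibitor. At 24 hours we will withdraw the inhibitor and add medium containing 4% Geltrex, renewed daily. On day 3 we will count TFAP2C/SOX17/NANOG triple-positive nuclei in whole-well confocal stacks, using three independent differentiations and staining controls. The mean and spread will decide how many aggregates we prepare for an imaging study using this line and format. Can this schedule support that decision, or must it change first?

The number I need is triple-positive nuclei on day 3 divided by cells seeded. That combines attachment, survival, division and retention of identity. I can't separate those with one count, but planning only requires their net result.

Could I be counting something else? Residual pluripotent cells should lack SOX17, endoderm should lack TFAP2C and NANOG, and amnion-like cells should not carry all three. Requiring the markers in one nucleus handles those alternatives, and the staining controls address background from the matrix.

Could real cells go uncounted? They may cluster, gather at the rim or move up into the overlay, but whole-well confocal stacks cover those positions. A 4% overlay is dilute, so I expect little barrier to antibodies. Cells washed away during feeding would be equally unavailable in the imaging study.

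Next I consider the schedule. Withdrawing ROCK inhibitor at 24 hours could kill some cells, and the first day without overlay could cost some their identity. That would matter if I were trying to isolate the overlay's effect or maximise yield. Here the study uses the same line and format, so those losses belong in the number. Changing the timing would give me the yield of a different procedure.

Three independent differentiations give only a rough estimate of spread, but they sample the batch variation the study will face, and deciding how much material to prepare doesn't require fine precision. Converting to aggregates also needs the sorted cells obtained per aggregate, which follows from the same three preparations. Dividing the required day 3 cells by the measured yield gives cells to seed, and dividing again by that recovery gives aggregates.

I find nothing that makes this count misrepresent what the imaging study will have available. The schedule can support the decision, and I would run it as planned.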